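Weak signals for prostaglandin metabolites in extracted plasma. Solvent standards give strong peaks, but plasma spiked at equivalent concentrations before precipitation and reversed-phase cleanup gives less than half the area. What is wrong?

My best bet is ion suppression from plasma phospholipids, which often survive both precipitation and reversed-phase cleanup. Extraction loss is also plausible, and your comparison combines the two.

To separate them, run plasma spiked before extraction, plasma extract spiked afterward, and a solvent standard at the same final concentration, subtracting unspiked plasma. A low post-extraction spike against solvent means suppression. A low pre-extraction spike against the post-extraction spike means loss.

For suppression, elute C18 cartridges with ethyl acetate or methyl formate, which leaves more phospholipid behind than methanol. Monitor m/z 184 in a positive-mode run and move your peaks away from it. If that fails, try mixed-mode anion exchange.

For loss, suspect breakthrough during loading. Dilute the supernatant to 10% organic or less and acidify to about pH 3.5 just before loading so that the acids are retained. Analyze the flow-through and wash to confirm. If those are empty, re-extract the pellet to recover protein-bound analyte. If much is there, try freeing it before precipitation by digesting unacidified plasma with proteinase K (0.4 mg/mL with 5 mM CaCl2, 15 minutes at 37 °C). Compare with undigested aliquots, since labile analytes may not tolerate the warming.

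If mainly E- and D-series metabolites are low, suspect degradation. Work cold, avoid strong acid or base, and evaporate at 30 °C or below. The 13,14-dihydro-15-keto metabolite of PGE2 is particularly unstable in plasma and is often deliberately converted to bicyclo-PGE2 for measurement.

Add deuterated standards before precipitation to correct the concentrations, although they won't restore sensitivity.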